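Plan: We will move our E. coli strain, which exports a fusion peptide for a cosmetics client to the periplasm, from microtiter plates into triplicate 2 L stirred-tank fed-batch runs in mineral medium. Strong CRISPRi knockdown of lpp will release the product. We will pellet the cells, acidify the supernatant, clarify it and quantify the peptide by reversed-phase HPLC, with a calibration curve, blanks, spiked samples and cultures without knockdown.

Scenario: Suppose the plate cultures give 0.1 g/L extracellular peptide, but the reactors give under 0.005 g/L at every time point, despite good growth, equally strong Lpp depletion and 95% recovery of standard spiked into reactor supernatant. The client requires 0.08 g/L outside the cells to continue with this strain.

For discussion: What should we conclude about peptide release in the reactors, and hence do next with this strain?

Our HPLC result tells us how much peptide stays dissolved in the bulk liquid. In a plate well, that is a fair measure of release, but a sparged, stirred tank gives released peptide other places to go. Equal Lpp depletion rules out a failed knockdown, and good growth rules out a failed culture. Losses to foam or vessel walls can wait until we know whether the peptide is really absent from the liquid. What else leaves a cell when Lpp is strongly depleted? The loosened outer membrane buds off as vesicles, carrying periplasm with it. Our product could thus be outside the cells yet wrapped in membrane, which acid may aggregate without opening. Clarification would then remove it. Spiked standard was never inside a vesicle and would still be recovered well. Magnesium in the mineral medium might make vesicles sturdier than in plates, although that is only a possibility.

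The direct test is to skip the acid step. We will heat whole cell-free supernatant from early, middle and late reactor samples in SDS and measure the peptide by Tricine gel densitometry against purified standards, with mass spectrometry to confirm the band. Until then, we will keep the strain and report that the HPLC values may badly underestimate release. The gel will decide whether we reach 0.08 g/L, and only a low result there would justify looking for losses or poor production.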